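Yeast cells making green fluorescent protein from a housekeeping promoter can brighten when given mating pheromone, although that promoter is not specifically induced. Pheromone increases reporter protein per cell generally, by an unresolved mechanism. Raw fluorescence consequently inflates induction and can conceal repression.

An error of opposite sign occurs in DNA packaging assays. Ethidium fluorescence falls as a polymer displaces the dye from DNA, but some polymers also quench the dye itself. A sample can read as low as dye alone while still holding accessible DNA.

The mechanisms differ, but the pattern is shared. A signal has to be produced, and the treatment can affect its production independently of the event under study.

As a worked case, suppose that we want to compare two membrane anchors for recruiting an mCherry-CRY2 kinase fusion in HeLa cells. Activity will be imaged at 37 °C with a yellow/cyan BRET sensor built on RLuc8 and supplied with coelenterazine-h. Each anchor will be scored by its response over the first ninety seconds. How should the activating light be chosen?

The treatment is now illumination, the event is kinase activation, and production means the luciferase reaction. A wavelength chosen solely to suit CRY2 would lie near 450 nm. It happens, however, that seconds of light near 440 nm suppress RLuc8/coelenterazine-h emission and increase the ratio. Recovery takes up to two minutes, so even a useless anchor could appear to work.

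The yeast and polymer assays need corrections, whereas here the two effects can be separated by wavelength. Deliver one 100 ms pulse at 490 nm through a filter that rejects light near 440 nm. This still drives CRY2 signaling and leaves the reporter undisturbed. Select fields by mCherry, begin near 55 µW/cm², and calibrate to the lowest dose that gives dependable translocation. Before comparing anchors, apply that dose to substrate-loaded cells expressing only the sensor, whose ratio should remain at baseline.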